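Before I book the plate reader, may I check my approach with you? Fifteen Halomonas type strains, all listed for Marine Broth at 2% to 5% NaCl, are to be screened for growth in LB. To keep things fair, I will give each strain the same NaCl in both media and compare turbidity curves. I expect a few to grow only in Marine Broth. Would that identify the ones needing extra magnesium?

It would not, because equal NaCl leaves the media different in several ways. Expect about a fifth of Halomonas strains to fail in LB at their listed salt, mainly strains in your range. Some three quarters of such low-salt failures grow at 8% NaCl with nothing else added. A magnesium requirement is shown only when adding magnesium restores growth.

Start all fifteen in 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre. Give frozen inocula two weeks, and move the poor growers to 20 g NaCl per litre.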